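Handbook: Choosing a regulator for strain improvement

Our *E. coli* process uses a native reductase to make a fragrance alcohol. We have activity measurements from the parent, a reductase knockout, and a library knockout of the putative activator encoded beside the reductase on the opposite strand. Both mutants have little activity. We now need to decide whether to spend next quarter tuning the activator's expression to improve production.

The usual approach takes the activity lost in the library mutant as the activator's contribution and plans accordingly. However, a library deletion can extend into the neighboring gene. A broken reductase would make even an irrelevant activator look essential.

1. Locate the construction primers' homology arms in the parent genome, because everything between them was replaced. Without primer records, sequence both cassette junctions.
2. Compare that interval with current annotation on both strands, because gene boundaries get revised. Include the reductase's promoter, ribosome binding site and regulator binding sites.
3. If the reductase or its control region is damaged, postpone the decision, because this combined disruption cannot measure regulation. Build and sequence a deletion inside the activator gene, sparing the intergenic DNA.
4. Assay the strains together and calculate (parent − clean activator knockout) / (parent − reductase knockout). This gives the dependent fraction, provided other enzymes contribute equally throughout.
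5. Supply the activator alone on a plasmid, because rescue requires an intact target.

Consider the tuning project only if dependence holds in a clean strain.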